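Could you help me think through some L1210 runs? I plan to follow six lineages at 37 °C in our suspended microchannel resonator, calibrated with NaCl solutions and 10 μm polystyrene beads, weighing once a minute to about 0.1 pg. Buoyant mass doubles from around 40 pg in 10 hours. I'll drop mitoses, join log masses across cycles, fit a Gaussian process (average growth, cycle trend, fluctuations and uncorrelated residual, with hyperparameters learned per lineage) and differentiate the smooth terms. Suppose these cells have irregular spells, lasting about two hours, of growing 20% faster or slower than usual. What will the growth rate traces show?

You would expect the spells to appear as irregular rises and dips around the average rate and cycle trend. A 10-hour doubling gives a specific growth rate of 0.069 per hour, so they should reach roughly 0.055 and 0.083 per hour.

They could be lost if the fit mistook them for noise or for the cycle trend. However, a 60 pg cell gains about 4 pg per hour, so a two-hour spell shifts its mass by roughly 1.7 pg. That is about 17 times your weighing error, and it builds smoothly across 120 readings, which an uncorrelated residual cannot plausibly absorb. Irregular spells also don't recur at the same cell age, so over several cycles they will fall to the fluctuation term, whose timescale is learned from the data.

Your traces will therefore show the spells clearly, as excursions lasting about two hours and reaching close to 20% above or below the usual rate, with any abrupt starts and stops slightly rounded.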